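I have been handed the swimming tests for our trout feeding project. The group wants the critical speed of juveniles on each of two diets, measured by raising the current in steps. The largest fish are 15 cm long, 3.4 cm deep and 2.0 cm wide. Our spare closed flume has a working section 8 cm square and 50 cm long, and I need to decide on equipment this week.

My first job is to calculate blockage. The body area is π × 3.4 × 2.0 / 4 = 5.3 cm², over 8% of the section. Being under 10% with space for the tail is tempting, but around this level a fish can lose something like a fifth of its critical speed. It meets unevenly accelerated water and substitutes quicker beats for wider ones. I cannot count on the solid-blocking correction, which returns only a small part of the loss. If one diet produces stouter fish, they will also be more confined.

Since we want actual speeds, I will aim for 2% blockage. The side is √(5.3/0.02), rounded up to 17 cm. My fallback is 11 cm, which stays below 5%. Either needs at least 60 cm between screens, giving four body lengths for bursting and recovery.

These limits come from young grass carp, and 5% is only a precaution even for them. Before using the fallback, I will run size-matched trout in both widths, with separate calibrations and the same steps and endpoint.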